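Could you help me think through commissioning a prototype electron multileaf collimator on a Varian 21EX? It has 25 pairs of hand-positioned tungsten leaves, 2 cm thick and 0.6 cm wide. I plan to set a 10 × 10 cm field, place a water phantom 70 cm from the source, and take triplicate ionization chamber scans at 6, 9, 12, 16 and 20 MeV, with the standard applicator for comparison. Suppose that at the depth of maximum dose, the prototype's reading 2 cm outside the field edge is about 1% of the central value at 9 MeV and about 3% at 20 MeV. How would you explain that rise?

The obvious explanation is bremsstrahlung. Electrons stopping in tungsten convert a larger share of their energy into X-rays as beam energy rises, and those photons are more forward directed. Photon contamination from the scattering foils also increases, and some passes through the leaves.

That explanation would be incomplete if primary electrons were penetrating the shielding. However, 2 cm of tungsten is about 39 g/cm², while the range of 20 MeV electrons is roughly 10 g/cm², or 5 to 6 mm of tungsten. You have more than three times the thickness needed to stop them. Open gaps between leaves would tend to give local peaks at the joints, and nothing you describe suggests those. Electrons scattered from the field contribute some dose 2 cm outside its edge, but scattering in air weakens with energy, so it is a poor explanation for the rise.

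The bremsstrahlung explanation holds. Going from about 1% at 9 MeV to 3% at 20 MeV is the modest increase in photon background expected from leaves that are stopping the electrons properly.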